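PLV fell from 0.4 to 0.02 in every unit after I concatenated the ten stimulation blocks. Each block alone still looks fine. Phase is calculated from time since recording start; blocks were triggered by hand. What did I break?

You almost certainly broke the phase reference, and your data are fine. Calculating phase from recording start assumes one continuous sine wave, but each manual trigger started the stimulus at an arbitrary point relative to that clock. Every block therefore has its own phase offset. This leaves PLV within a block unchanged, but the vectors point in different directions and cancel when pooled.

To confirm it, plot preferred phase by block for a few strong units. They should all jump by the same angle from one block to the next.

The best fix is to take phase from the recorded stimulus monitor or, failing that, the artifact on an unclipped channel. For each block, band-pass around the stimulus frequency with filtfilt, take the angle of the Hilbert transform and read it at each spike time, excluding ramps. Use the same channel throughout, and pool the phases only afterwards. If you have onset TTLs and the stimulator always starts at the same phase, you can instead use mod(2*pi*f*(spikeTime - blockOnset), 2*pi). Handwritten times won't do, since at 20 Hz a 25 ms error is half a cycle.

Pooled PLV should return to nearly 0.4. Ten random offsets would typically leave about 0.1, so 0.02 is unusually complete cancellation. If it stays low, check that concatenation kept spikes and stimulus on the same time base, with the same sampling rate and handling of gaps.

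If you have no record of stimulus timing, calculate pairwise phase consistency within each block and average it. You keep locking strength but lose absolute phase. Avoid rotating each block to a unit's own preferred phase before pooling, because that creates locking even from noise. Next time, record the stimulus waveform on a spare analog input, and manual triggering will be harmless.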